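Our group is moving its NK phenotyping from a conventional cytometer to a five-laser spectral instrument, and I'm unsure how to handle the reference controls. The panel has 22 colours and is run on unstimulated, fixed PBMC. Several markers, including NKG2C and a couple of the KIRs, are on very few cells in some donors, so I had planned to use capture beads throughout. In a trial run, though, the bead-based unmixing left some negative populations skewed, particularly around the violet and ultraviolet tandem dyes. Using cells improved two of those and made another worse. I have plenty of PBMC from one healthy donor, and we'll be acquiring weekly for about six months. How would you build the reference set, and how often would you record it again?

I'd build a mixed set, choosing cells or beads for each fluorochrome. Some dyes have slightly different spectra on beads, which probably explains your skewing. Use cells for well-expressed markers and the two tandems they improved, and beads for NKG2C, the rare KIRs and the one that got worse. That cell control was probably too dim, had too few positives or had a negative with different autofluorescence.

Use the panel's actual antibody lots, with the same staining and fixation as your samples, including for beads. Don't substitute a CD4 conjugate for a tandem, because spectra vary between conjugations. Each positive should be on scale and at least as bright as your samples, with a matching negative and at least 500 positive events. Include unstained fixed PBMC for autofluorescence extraction, gated on lymphocytes, and use partly heat-killed cells for the viability dye. Use polymer dye staining buffer in the full mix, but leave it out of bead controls, as it can alter their spectra.

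For the first run, record both beads and cells wherever possible. Unmix the single-stained cells with each candidate set, inspect the N-by-N plots, and keep whichever aligns positive and negative medians best. Confirm on a full stain. If a rare marker unmixes badly with beads, try another bead type, or acquire more cells from a donor who expresses it. Symmetrical widening is spreading error, which better references won't remove.

Reuse that set with instrument QC on each acquisition day and fresh unstained cells. I'd start by re-recording monthly, stretching to every two or three months if it proves stable. Replace an individual reference with any new tandem lot, and the whole set after a major service or fixation change.

Freeze about 35 aliquots of your donor now and run one fully stained with every batch, so drift shows up early. Check their NKG2C and KIR expression first, and buy six months of each tandem in one lot.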